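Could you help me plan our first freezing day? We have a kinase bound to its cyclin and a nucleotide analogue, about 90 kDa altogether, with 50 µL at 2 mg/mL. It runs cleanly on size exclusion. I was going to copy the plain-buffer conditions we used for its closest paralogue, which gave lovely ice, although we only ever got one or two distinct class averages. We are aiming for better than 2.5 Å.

Those few classes suggest that the paralogue lay in one orientation, and your complex may do likewise. Address that on the first day, since detergent costs protein and later tilting gives incomplete coverage.

1. Obtain the 21-residue, lysine-rich cryo-EM additive peptide resembling the start of cyclin B1. It may compete for the air–water interface, though that is unproven and it has seen little use.
2. Bring the protein to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add ligand on ice, set aside a control and give the remainder 200 µM peptide.
3. Freeze 4 µL per plasma-cleaned R1.2/1.3 gold grid, blotting for 1–2 seconds at 5 °C and 100% humidity.
4. Process at least 500 movies per sample live, through to 3D. Compare angular spread and directional resolution, and commit only to grids with diverse views and no smearing.
5. Collect generously at 300 kV, then inspect substrate grooves for stray peptide density.

If both samples remain biased, consider removing flexible domains before turning to detergent or tilt.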